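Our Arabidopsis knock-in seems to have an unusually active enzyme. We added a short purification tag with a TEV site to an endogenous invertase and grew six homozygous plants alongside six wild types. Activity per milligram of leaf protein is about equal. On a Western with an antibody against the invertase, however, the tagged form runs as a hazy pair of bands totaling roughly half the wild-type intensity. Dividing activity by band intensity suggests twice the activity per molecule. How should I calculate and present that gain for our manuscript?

The apparent gain comes entirely from your denominator, so test that before writing. Even a short tag can smear a band and cause a normal quantity of protein to be underestimated. Detecting half the enzyme would double its calculated specific activity with no change in catalysis. Drawing a wider box around the bands cannot establish equal detection.

1. Extract leaves from each plant again, avoiding heat, SDS and cysteine-alkylating inhibitors so that TEV can work. Reserve some untreated extract for the activity assay.
2. Select an antibody that binds the invertase portion left after cutting.
3. Try 1 µg of TEV per 50 µg of protein for an hour at 30°C, in pH 8 buffer containing 1 mM DTT. Raise the dose or duration until the tag is undetectable on the enzyme and one band runs close to wild type.
4. Incubate matched aliquots of every extract, from both genotypes, with and without TEV.
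5. Denature and blot the four groups together. Integrate each full band region, correct for loading, and verify that digestion leaves wild-type intensity unchanged.
6. Work out R = mean knock-in intensity / mean wild-type intensity separately for digested and mock aliquots, each with a confidence interval across plants.
7. Calculate relative specific activity as the knock-in/wild-type activity ratio divided by the digested R. Resample whole plants to obtain its interval. This assumes that your assay measures only this invertase.

If the digested R is near one, equal extract activity means there is no gain to report. If it remains near one half after complete cleavage, higher activity per molecule becomes credible. This detection problem has a thin evidence base and no standard correction, so confirm abundance independently, for example by targeted mass spectrometry of peptides shared by both forms.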